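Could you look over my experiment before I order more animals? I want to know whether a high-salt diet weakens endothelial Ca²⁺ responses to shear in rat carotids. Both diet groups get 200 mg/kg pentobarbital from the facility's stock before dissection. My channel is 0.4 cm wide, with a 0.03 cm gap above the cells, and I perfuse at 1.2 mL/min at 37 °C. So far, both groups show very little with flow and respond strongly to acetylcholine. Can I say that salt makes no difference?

Reporting no difference now could hide a real effect, because your euthanasia drug may have silenced both groups. Certain pentobarbital products leave washed arteries almost unresponsive to flow while acetylcholine still works. Here is what I would do.

First, read the bottle and note the brand, manufacturer, batch and excipients. Pentoject can cause this, whereas Euthatal at the same dose does not appear to. The evidence is confined to young male rat carotids, and other brands should be considered untested.

Second, measure the pump's actual output. Shear is 6ηQ/(wh²), so a viscosity of 0.007 poise, a flow of 0.02 cm³/s and your width and gap give a suitable 2.3 dyn/cm².

Third, compare your stock with approved CO₂ euthanasia in a few normal-diet rats. Score agonist-free flow and 100 nM acetylcholine separately. After CO₂, almost every cell should respond to flow.

If only the drug-exposed arteries stay quiet, restart the diet comparison using CO₂. I would make that your default anyway, and accept a barbiturate only once it has passed this flow test.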